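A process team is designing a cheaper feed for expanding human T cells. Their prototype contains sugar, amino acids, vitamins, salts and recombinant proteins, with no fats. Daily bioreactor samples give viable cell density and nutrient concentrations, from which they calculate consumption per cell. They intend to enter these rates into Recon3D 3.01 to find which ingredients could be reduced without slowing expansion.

An immediate calculation could make ingredients look dispensable, because a default triglyceride sink supplies extra carbon. Closing it instead gives zero growth. The balances show why.

Real cells turn some of the measured nutrients into acyl-CoAs and then membranes. Model phospholipids use the placeholders Rtotal, Rtotal2 and Rtotal3. If biomass requires b placeholder chains per unit, steady growth μ obeys

bμ ≤ uptake + sink supply + synthesis.

This feed makes placeholder uptake zero, and the network has no synthesis route. With sinks and demands closed, μ must be zero.

We therefore supply the missing term in the cytosol:

Σ fᵢ acyl-CoAᵢ ↔ Rtotal-CoA.

Conserving CoA requires Σ fᵢ = 1. Use measured fractions, or assume one quarter each for stearoyl, palmitoyl, oleoyl and octadecadienoyl. All three placeholders need a supply, so add Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA.

Fixed fractions mean that one unavailable donor blocks everything. Test each with a temporary demand, remembering that humans cannot synthesise linoleate. Finally, confirm phospholipid and biomass production, and rule out ATP or carbon production without uptake. This establishes feasibility, though it does not validate lipid fluxes.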